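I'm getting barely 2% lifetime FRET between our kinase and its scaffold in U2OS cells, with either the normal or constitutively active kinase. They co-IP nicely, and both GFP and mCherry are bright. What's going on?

Most likely the proteins bind but the tags are too far apart. GFP and mCherry have a Förster radius of about 5 nm, so transfer falls to roughly 2% at 10 nm, a distance easily spanned by a scaffold. Try the other N- and C-terminal combinations, starting with the tag nearest the docking site and a linker of 5 to 10 residues.

Next likeliest is that few donors are bound, since co-IP can detect a small pool that vanishes in a whole-cell average. Put GFP on the limiting partner, try a 1:3 donor to acceptor plasmid ratio, and analyse the regions where the scaffold concentrates.

Your existing images may tell these apart. Plot efficiency against mCherry intensity per cell. A rise beyond that seen with a nonbinding control suggests low occupancy, while a flat line favours geometry. In the next session, include that control, since 2% could be background, and a GFP-mCherry tandem, which should shorten the lifetime by a few hundred picoseconds. If it doesn't, check the measurement before cloning.

If moving the tags fails, try the minimal binding domain, or use proximity ligation to check that the association exists before lysis. I wouldn't conclude anything about kinase activation until you have more signal.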